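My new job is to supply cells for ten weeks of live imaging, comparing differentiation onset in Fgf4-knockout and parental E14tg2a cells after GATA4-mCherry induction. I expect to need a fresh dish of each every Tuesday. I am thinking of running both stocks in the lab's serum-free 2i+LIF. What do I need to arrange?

These knockouts proliferate much more slowly over long stretches in serum-free 2i+LIF, according to bench experience, and the reason is unknown. Ten weeks in that medium could leave me without enough cells to image. I will add 10% fetal bovine serum from the beginning, which is workable without being demonstrably the best option. Because serum's effects may linger, the parental cells I image need identical exposure. Both lines will grow with serum, and their imaging dishes will come off it every Monday, at least a full day before induction.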